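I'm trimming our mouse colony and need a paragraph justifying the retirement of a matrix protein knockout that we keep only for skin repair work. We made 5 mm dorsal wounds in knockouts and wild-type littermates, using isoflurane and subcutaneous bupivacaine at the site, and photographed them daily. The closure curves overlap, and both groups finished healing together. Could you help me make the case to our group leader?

Keep the line for now. Bupivacaine can slow early closure for days and erase the wild type's lead without changing the closing day, even when every mouse receives it. Findings vary between laboratories, so check in your colony.

Randomise both genotypes concurrently to bupivacaine or saline, all with the same veterinarian-approved alternative analgesia. Compare areas under the fraction-open curves for days 0–5, estimating the saline genotype gap minus the drug gap, with its confidence interval. Slower wild types and a smaller gap under bupivacaine indicate masking. Decide on retirement afterwards.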